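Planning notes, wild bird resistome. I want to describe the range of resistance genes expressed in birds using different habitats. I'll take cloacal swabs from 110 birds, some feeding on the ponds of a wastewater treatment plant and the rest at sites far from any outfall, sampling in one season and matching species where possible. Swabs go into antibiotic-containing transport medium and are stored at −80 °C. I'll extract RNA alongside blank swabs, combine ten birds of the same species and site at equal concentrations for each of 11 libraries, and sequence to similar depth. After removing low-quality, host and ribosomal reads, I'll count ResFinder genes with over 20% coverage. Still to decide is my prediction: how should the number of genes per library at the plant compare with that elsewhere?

Treatment ponds receive gut bacteria from a large human population, along with resistance plasmids and antibiotic residues. Birds feeding there should continually swallow resistant organisms. Birds elsewhere should still carry some, since resistance occurs naturally and birds move between habitats.

Could the antibiotics in the transport medium distort the comparison? They might alter some transcript levels before freezing, but they cannot supply genes that a swab lacks, and growth and transcription stop at −80 °C. Every swab gets the same medium, and I am counting genes detected, which is less sensitive to modest induction than abundance would be. With ordinary prompt chilling, the medium is unlikely to create or erase a substantial habitat difference. Equal pool sizes and similar sequencing depth also give each library a comparable chance of revealing its genes.

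My prediction is that libraries from the wastewater plant will contain more distinct expressed resistance genes, with a smaller but nonzero set in libraries from the distant sites.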